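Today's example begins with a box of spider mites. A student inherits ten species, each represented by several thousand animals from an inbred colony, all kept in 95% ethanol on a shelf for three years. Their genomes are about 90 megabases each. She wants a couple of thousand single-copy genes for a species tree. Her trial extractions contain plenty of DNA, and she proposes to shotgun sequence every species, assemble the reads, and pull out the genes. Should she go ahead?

Shotgun reads come from more or less random positions in a genome, so what you pay for each gene depends on how much other DNA surrounds it. In a spider with several gigabases, most reads land outside coding regions, and genes end up scattered across contigs. There, you would first try whole-body TRIzol extraction and amplified cDNA sequencing, because even years in 95% ethanol at room temperature can leave enough RNA to assemble thousands of genes.

Now look at her genome size. At 90 megabases, fiftyfold coverage takes only 4.5 gigabases of reads per species. Such compact genomes are rich in genes and generally have short introns, so many genes will sit whole on a single contig. The expense and fragmentation that would send us to RNA are absent.

So yes, she should proceed as proposed. She makes ordinary DNA libraries, assembles each species, and removes plant and microbial contigs. Then she checks completeness with BUSCO, aligns the shared single-copy genes, and builds her tree.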